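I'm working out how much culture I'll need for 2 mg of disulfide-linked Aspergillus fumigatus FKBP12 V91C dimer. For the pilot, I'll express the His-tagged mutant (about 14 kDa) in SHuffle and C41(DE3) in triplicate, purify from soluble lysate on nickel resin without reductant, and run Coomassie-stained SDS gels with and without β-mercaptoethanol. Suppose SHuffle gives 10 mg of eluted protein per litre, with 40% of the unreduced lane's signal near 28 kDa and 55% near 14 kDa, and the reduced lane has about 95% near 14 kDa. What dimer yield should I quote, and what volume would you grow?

First, is the 28 kDa band really your dimer? A host protein could co-purify on nickel, but to fool you it would have to make up about 40% of the eluate and also fall to 14 kDa on reduction. An ordinary 28 kDa contaminant would stay put, and the reduced lane leaves only about 5% for everything outside the monomer band. The 55% plus 40% becoming 95% is just what a disulfide-linked V91C dimer should do, so I'm happy with the assignment.

Coomassie signal roughly follows mass, so there's no factor of two to apply. Forty percent of 10 mg per litre is 4 mg of dimer per litre, and 2 mg would need 0.5 litres with perfect recovery. You'll lose some separating dimer from monomer by size exclusion without reductant. At a rough 60–70% recovery, a litre leaves you about 2.4–2.8 mg.

I'd quote about 4 mg of dimer per litre in the nickel eluate, and grow 1 litre of SHuffle.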